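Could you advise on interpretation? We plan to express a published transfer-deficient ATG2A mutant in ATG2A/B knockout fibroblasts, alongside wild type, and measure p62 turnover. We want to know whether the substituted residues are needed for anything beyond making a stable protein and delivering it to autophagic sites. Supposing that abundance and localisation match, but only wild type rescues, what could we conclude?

You are relying on a single variant, and substitutions often damage more than their designer intended. Stripping the aromatic residues from TDP43's disordered segments, for example, stops droplet formation but also removes a separate contribution to RNA splicing, so droplets wrongly look essential.

That trap closes when a defect is assigned to one named activity. With ATG2A, someone might credit lipid transfer when the mutant also tethers membranes poorly, which normal localisation doesn't exclude.

Your question, however, is only whether these residues matter beyond stability and targeting. Your mutant may well have a tethering defect, but lost tethering and lost transfer would both answer yes. Run the rescue as planned, with no added membrane assay. Given that result, write that the residues are needed for a function beyond targeting.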